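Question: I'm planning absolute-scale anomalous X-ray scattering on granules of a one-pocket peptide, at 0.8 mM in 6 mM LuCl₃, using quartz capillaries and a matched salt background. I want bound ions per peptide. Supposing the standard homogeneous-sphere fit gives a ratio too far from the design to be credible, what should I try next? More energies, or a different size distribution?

Best answer: Before either, ask whether more than one species produces your readout. When several do, naming the total after one inflates it. In sugar engineering, for instance, lost binding by a sugar-recognising protein gets read as successful modification, although chains that simply lack the recognised sugar fail to bind too.

Likewise, lutetium scatters resonantly whether or not a peptide holds it. With so much excess, your granules probably collect salt, which survives subtraction of a granule-free solution. You would appear to have binding sites that don't exist.

The homogeneous fit counts all of this as bound and can overshoot about tenfold, so change the sphere's composition. Merely adding chloride to the complex won't help. Fit peptide·Luₓ, a separate LuCl₃ phase and water, with plausible densities and volume fractions, and quote only x. Then step through fixed values of x, refitting everything else. If chi-squared barely moves, rely on a washed pellet, with metal by ICP-OES and peptide by UV absorbance.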